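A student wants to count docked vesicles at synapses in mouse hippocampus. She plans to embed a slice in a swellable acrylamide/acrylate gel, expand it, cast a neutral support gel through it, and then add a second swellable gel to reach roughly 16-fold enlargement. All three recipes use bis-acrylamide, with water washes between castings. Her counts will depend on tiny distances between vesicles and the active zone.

**Every gel stays uncleaved. Why does that matter?**
Some bis-acrylamide reacts at only one end. Its remaining vinyl group can join the next network, which may restrict swelling and distort docking distances.

**What should she add, given that washing cannot remove attached groups?**
Between castings, she should consume them with 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, then wash out the initiator.

**How will she know it helped?**
The benefit's size is uncertain, so she should compare expansion and distortion in adjacent treated and untreated slices.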